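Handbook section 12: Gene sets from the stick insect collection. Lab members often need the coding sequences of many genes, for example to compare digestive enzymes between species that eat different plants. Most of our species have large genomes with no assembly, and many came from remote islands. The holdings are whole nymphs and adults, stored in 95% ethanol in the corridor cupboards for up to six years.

Try extracting RNA from these specimens before arranging travel or sequencing their mostly noncoding DNA.

1. Pilot a few, including the oldest. Spiders kept this way can give thousands of genes, but stick insects need checking.
2. Keep a voucher, then blot and grind another whole animal over liquid nitrogen, which limits decay.
3. Use 900 µl of TRIzol with 8 µl of glycogen to carry scarce RNA, scaling up for adults.
4. Amplify cDNA from the best extracts, sequence, and assemble, since overlapping fragments suffice.
5. Check complete and fragmented BUSCOs before committing more animals.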